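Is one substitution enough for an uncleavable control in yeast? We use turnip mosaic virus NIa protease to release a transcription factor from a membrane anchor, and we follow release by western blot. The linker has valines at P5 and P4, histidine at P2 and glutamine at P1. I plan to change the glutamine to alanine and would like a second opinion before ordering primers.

NIa proteases strongly prefer valine at P4 and a small P1′ residue, but sometimes accept an unusual P1. Slide your mutant's cut one residue upstream: the P5 valine becomes P4, histidine becomes P1, and your new alanine becomes P1′. Your control could therefore still be cut.

Change both P2 and P1 to alanine, then recheck cuts one or two residues each way. The shift is inferred from one plant protein, so blot wild type and both mutants with active and inactive protease, and look for the absence of fragments.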